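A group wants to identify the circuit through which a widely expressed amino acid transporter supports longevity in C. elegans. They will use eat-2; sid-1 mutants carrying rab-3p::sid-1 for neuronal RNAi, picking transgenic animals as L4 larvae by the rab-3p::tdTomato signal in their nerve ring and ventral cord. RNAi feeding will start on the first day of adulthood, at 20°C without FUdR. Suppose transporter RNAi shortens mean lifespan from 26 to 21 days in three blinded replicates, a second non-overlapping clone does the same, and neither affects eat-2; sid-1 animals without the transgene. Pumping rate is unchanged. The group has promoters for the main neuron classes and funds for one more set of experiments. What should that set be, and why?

The two non-overlapping clones make an off-target effect unlikely, and three blinded replicates make me comfortable with a five-day difference. Adult-onset feeding avoids developmental defects, and there is no FUdR to interact with the genotype. Unchanged pumping argues against a simple relaxation of the eat-2 dietary restriction.

The animals without the transgene tell me that the effect needs transgenic SID-1. They don't tell me where that SID-1 acts. The neuronal assignment rests on the promoter and on red fluorescence seen at L4, before knockdown even begins.

That gap matters for a widely expressed transporter. A little SID-1 outside neurons could admit enough RNA for amplification to produce strong silencing, while the corresponding tdTomato stayed too faint to notice. The intestine worries me most, since it meets the ingested RNA first, is prone to stray transgene expression and absorbs amino acids. Reducing uptake there could shorten the lives of already restricted animals and reproduce every result given.

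If I spent the remaining money driving sid-1 in separate neuron classes, uniformly negative results could mean either a distributed circuit or the wrong tissue, and positive ones could reflect similar leakage. I would rather restore the transporter itself, because a trace of stray transporter has no comparable amplification and should accomplish little.

I would therefore run one tissue-specific rescue experiment in the existing strain, expressing a recoded, RNAi-resistant transporter from single-copy insertions under either a different pan-neuronal promoter or an intestinal one. I would compare blinded lifespans of both lines and their parent on transporter and control RNAi, checking that the rescue protein persists in the intended adult tissue. Recovery towards 26 days with only neuronal rescue would justify later circuit mapping, whereas recovery with only intestinal rescue would redirect the project. Leakage remains a risk that I have only reasoned out, but I am fairly confident that settling the tissue is the best use of these funds.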